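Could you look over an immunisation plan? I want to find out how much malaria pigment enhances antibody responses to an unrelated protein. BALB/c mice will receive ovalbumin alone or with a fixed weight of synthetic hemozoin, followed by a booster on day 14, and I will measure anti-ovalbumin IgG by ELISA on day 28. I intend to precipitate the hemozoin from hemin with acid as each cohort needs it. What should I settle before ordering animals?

Settle the preparation first, or differences between cohorts could reflect your synthesis. Acid added quickly or without mixing yields clumped nanocrystals, roughly 0.1 µm across, which are more stimulatory by weight than parasite-sized synthetic crystals in a mouse macrophage line. That does not predict antibody titres. Even for chemokine mRNA in mouse liver, their lead depends on the assay.

1. Make enough for every cohort by one controlled procedure. For each run, dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring. Drip in propionic acid over 20 minutes, stirring throughout, until the pH is near 4. Stop the stirrer and keep at 70°C for 18 hours.

2. Wash in 0.1 M sodium bicarbonate for 3 hours, three times, with water in between. Follow with three rounds of methanol and water, and vacuum-dry over phosphorus pentoxide.

3. Accept lots showing uniform 0.8–1.0 µm crystals in scanning electron micrographs and (031) and (131) powder diffraction peaks with half-height widths near 0.3° (Cu Kα, varying with the diffractometer). The characteristic infrared bands would pass nanocrystals too.

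4. Screen any questionable lot against an accepted one in responsive mouse macrophages at 5, 25 and 50 µg/ml, plus and minus 100 U/ml IFNγ, reading nitrite at 24 hours. Drop it if they consistently differ. Matching responses qualify it only for nitrite, so it would still need an IgG comparison.

5. Include natural pigment in a pilot immunisation, matched to the synthetic dose by heme content. You cannot assume the synthetic will be stronger, since unsized acid precipitates can fall short of natural pigment in mouse macrophage lines and human monocytes.

If the pilot titres match, run the main cohorts on your verified stock. If either material is stronger, report the difference and keep a natural pigment arm in the decisive experiment.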